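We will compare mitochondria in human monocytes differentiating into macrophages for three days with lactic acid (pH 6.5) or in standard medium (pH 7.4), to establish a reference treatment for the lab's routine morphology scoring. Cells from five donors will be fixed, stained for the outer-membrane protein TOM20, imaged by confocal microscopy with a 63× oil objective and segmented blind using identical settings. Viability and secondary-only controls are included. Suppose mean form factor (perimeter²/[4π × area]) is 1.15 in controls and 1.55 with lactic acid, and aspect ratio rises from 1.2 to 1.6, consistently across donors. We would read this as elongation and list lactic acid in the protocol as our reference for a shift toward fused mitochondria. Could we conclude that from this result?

Your five donors, blinding and controls make observer bias, cell death and nonspecific secondary staining unlikely explanations, so I would accept a reproducible change in the shape of the segmented objects. What matters next is which physical changes could produce those numbers.

An aspect ratio of 1.2 describes a nearly round object, and 1.6 a short oval. However, a smooth ellipse with an aspect ratio of 1.6 has a form factor of only about 1.09, compared with 1.01 at 1.2. Pixelation and averaging over mixed shapes add something, but your rise of 0.40 is much more than modest stretching predicts. It suggests that some outlines have become lobed, bent or branched.

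Fused mitochondria could do that, but so could separate ones lying together. Confocal resolution is about 200 to 250 nm laterally and worse axially, so adjacent TOM20 outlines readily merge into one object. Two touching circles have a form factor and an aspect ratio of roughly 2. If around 40 to 50% of your objects became such pairs, you would get approximately both treated values with no fusion or elongation at all. This is a real risk here, because three days of lactic acid at pH 6.5 could alter differentiation and spreading, and therefore how tightly mitochondria are packed. Identical settings and blinding would preserve that error in every donor.

Would object size or number settle it? Larger, fewer objects would argue against individual mitochondria merely changing shape, but fusion and crowding both produce that pattern. Acidic conditions may well promote a fused network, so your interpretation is plausible. Yet a reference treatment will define what the lab scores as fused from then on, and that requires evidence that the objects are internally connected.

From this result, you can report that TOM20-positive objects become less round and more elongated, but you cannot yet conclude that the mitochondria are more fused. Before listing lactic acid as that reference, compare matrix continuity once in both conditions, by activating a small spot of matrix-targeted photoactivatable GFP in live cells kept in their respective media. If the signal promptly spreads through longer stretches of mitochondria with lactic acid, you have grounds to put it in the protocol.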